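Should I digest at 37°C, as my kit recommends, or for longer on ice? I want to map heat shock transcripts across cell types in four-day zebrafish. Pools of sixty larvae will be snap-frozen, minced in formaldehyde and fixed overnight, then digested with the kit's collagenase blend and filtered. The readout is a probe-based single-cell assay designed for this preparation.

Best answer: Many would worry about recovering usable RNA after crosslinking, but your probe assay is built for that.

Detaching cells just before reading their stress levels does raise a question, because cells can respond to the move itself. Certain bone precursor cells, for instance, signal stress for hours after simple replating. In fresh larvae, digestion induces heat shock genes even on ice, so neither temperature gives a native baseline, and identifying induced RNA calls for 4-thiouridine labeling with an intact control.

All of that requires working transcription machinery. Your larvae will be frozen and fixed before they meet the enzyme, and dead cells cannot make new RNA at either temperature.

Use 37°C, where the collagenase works well. Ice would slow the release of cells and have no response to suppress. Follow the kit's digestion time, filter, and proceed to probe hybridization.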